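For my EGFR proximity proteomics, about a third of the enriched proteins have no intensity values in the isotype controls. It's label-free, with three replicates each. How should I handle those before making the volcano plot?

Keep them, because proteins consistently present with EGFR and absent from the isotype may be your best hits. I'd filter, impute low values for the controls and mark those points on the volcano.

- Remove contaminants and decoys, convert zeros to missing values and log2 transform. Require two peptides and values in at least two of three replicates in either group, tightening to three of three for proteins never seen in controls.

- Check the normalisation before imputing. Isotype pulldowns often contain less protein, so forcing equal medians can erase real enrichment. Shared background or endogenous carboxylases make better anchors if they're stable. In MaxQuant, also check raw intensities, since LFQ can be zero despite detected peptides.

- Where all three controls are missing, draw from a low distribution. The usual Perseus settings are a downshift of 1.8 standard deviations and a width of 0.3, per sample. Leave isolated gaps in otherwise well-measured proteins alone, as low values there distort the fold change.

- Test with limma, which stabilises variance estimates with three replicates. A 5% Benjamini-Hochberg FDR and twofold enrichment are reasonable cutoffs.

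- Give imputed proteins open symbols, since their fold changes and p-values depend on your assumptions. List their detection counts and measured intensities in the supplement.

Then repeat the imputation with about 20 seeds and downshifts from 1.6 to 2.0, and trust the hits that pass nearly every time. An abundant protein absent from all controls is convincing, whereas one near the detection limit remains tentative. EGFR itself should sit near the top throughout.

If you'd rather avoid imputation, proDA models the dropout directly, and it's the better choice if your list shifts much between runs. If the controls are nearly empty overall, neither approach has much to work with. In that case, plot only proteins measured in both groups and show those detected only with EGFR in a side panel, ranked by intensity.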